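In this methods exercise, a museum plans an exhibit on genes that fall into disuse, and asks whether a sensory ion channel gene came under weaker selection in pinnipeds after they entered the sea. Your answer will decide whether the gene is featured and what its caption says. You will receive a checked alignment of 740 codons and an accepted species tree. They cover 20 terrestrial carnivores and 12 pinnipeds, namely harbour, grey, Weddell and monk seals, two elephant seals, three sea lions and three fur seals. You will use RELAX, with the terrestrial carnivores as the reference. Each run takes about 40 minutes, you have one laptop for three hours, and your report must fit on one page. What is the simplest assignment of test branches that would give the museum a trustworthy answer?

The obvious assignment marks the whole pinniped clade as the test set. Testing only its stem would capture few substitutions and miss later decay, while testing only tips would discard informative marine branches. The checked alignment and accepted tree leave little reason to suspect technical artefacts.

Pooling is less innocent, because RELAX fits one selection intensity parameter, K, to every test branch. The species comprise two long-separated families, with six true seals and six eared seals. They differ in diving, insulation and time spent ashore, so a sensory channel could have become dispensable in one while remaining useful in the other. Strong relaxation in one family could then produce a significant pooled K below one and a caption that is false for half the animals. Opposing shifts could instead cancel. Neither is known to have happened, but a pooled run cannot exclude them.

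Testing the families separately sacrifices some power, although 740 codons and six species each offer a reasonable chance of detecting strong relaxation. Two runs take 2 × 40 = 80 minutes and fit easily on one page. Testing each species would take 12 × 40 = 480 minutes and give noisy estimates.

The plan is therefore two runs, one testing all true seal branches and one testing all eared seal branches, each including its family's stem. In both, the other family and the shared pinniped stem stay unassigned, leaving only terrestrial branches as the reference.

The caption should say pinnipeds only if both families show K significantly below one, and name the family if only one does, without claiming that the other is unchanged. If neither does, the gene should be dropped. Confidence in this design is fairly high, though the outcome is open, and even a positive result supports “weaker selection” rather than proven disuse.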